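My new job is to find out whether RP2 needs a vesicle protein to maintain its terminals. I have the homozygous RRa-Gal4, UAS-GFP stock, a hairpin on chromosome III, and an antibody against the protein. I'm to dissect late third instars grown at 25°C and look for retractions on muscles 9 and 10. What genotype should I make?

All I know about this driver's coverage is its description. If a tool leaves some intended cells untouched, they go on working, and their health gets mistaken for evidence that the target is unimportant. I remember that cells given several plasmids often express only some, for no known reason, so trusting one marker understates what the complete set does.

My equivalent would be seeing green aCC neurons and assuming that RP2 had the hairpin too. Intact terminals would then make me drop a good candidate.

That risk is real for this stock. In third instars, one driver-GFP chromosome can label essentially only aCC, on muscle 1, and it takes two to add RP2, on muscles 2, 9 and 10. Dark RP2 cells might retain weak Gal4, but I can't count on an outcross for anything beyond aCC.

So I'll recombine the hairpin onto the driver chromosome in females, confirm all three transgenes, and cross the recombinant to the homozygous driver, selecting against a Tubby balancer. Controls get two copies too. Other labs don't all see this dosage effect, so I'll first score GFP and HRP on each muscle, and use the antibody to check depletion in RP2 itself.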